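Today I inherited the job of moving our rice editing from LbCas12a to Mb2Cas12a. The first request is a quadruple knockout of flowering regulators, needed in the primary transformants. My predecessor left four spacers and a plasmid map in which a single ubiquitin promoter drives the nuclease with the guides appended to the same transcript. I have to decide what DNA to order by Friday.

Changing the enzyme gives me no reason to trust array processing to finish the job. With nuclease and guides on one transcript, I should expect perhaps half the lines to be edited at all four genes, and fewer to be biallelic throughout.

I could add ribozymes around each guide on that transcript, or move the compact array to its own promoter with a ribozyme at each end. Neither change is enough in rice, and the second can make matters worse. Near-complete knockout calls for a dedicated cassette and individual ribozymes together, although the reason is unsettled.

I will therefore order four hammerhead-crRNA-HDV units, join them by Golden Gate assembly, and place them behind their own maize ubiquitin promoter. Mb2Cas12a will keep a separate strong Pol II promoter.

I will allow for a somewhat lower yield than with LbCas12a. The advice rests on few guide sets, and laboratories disagree, so I will sequence at least 30 independent lines and count those biallelic at all four sites before making this our standard vector.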